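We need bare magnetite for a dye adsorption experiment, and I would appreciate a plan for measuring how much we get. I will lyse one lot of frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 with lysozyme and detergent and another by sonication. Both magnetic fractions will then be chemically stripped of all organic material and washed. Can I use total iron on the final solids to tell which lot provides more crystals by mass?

Yes, total iron is the right measurement. It becomes doubtful as a measure of yield when whole cells remain in a magnetosome preparation, as they do after incomplete enzymatic lysis, because their contents are assayed too. You will measure after stripping and washing, which destroys any such cells and leaves the crystals you intend to use. Clumping does not hide iron from acid digestion either.

1. Bring each lot of washed crystals to a known volume.
2. Mix thoroughly and take replicate samples immediately, since bare magnetite settles quickly.
3. Digest the samples completely in acid, with a reagent blank alongside.
4. Measure iron against standards prepared in the same acid, then use the dilution and suspension volume to calculate the iron in each lot.
5. Multiply iron mass by 1.38 to obtain magnetite mass. If the lots began with different amounts of paste, also express this per gram of paste.

Compare those masses directly, and use them to set the doses for your adsorption experiment.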